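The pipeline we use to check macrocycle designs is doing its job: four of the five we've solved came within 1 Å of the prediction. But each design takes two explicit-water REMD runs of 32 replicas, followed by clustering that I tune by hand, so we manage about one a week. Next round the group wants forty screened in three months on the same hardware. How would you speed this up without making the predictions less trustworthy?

I'd turn it into a funnel, with a cheap screen for all forty and your full protocol for the finalists. You have about thirteen full evaluations' worth of compute, so allow roughly two weeks for calibration, five for screening and six for confirming the best six designs.

Start with the trajectories you already have. Truncate them to 10, 25 and 50% of their length and see when the top conformer and your decision stop changing. Screening forty in five weeks needs about an eightfold saving, and this tells you how much shorter runs can provide. Include designs you rejected, since five solved structures are a thin test.

Next, make the sampling cheaper. Hydrogen mass repartitioning with a 4 fs step gives nearly twofold if you aren't using it already. REST2 can often replace 32 replicas with 8 to 12, because it tempers only the solute. Together they could give five- to eightfold, provided convergence per replica holds up, so test them on the solved designs without using the experimental coordinates. If ring flips remain slow, bias-exchange metadynamics on backbone torsions is a good alternative. Keep the force field and explicit water for the finalists, since your track record rests on them.

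For head-to-tail rings of about seven to ten residues without N-methylation, also try a much cheaper screen in generalized Born solvent. Run Amber96 and Amber14SB, each with REMD (eight replicas, 1 µs each) and simulated tempering (10 µs, 300 to 500 K). Discard the first 10%, pool equal numbers of 300 K frames and take the largest cluster, since wrong basins tend to differ between protocols while the native one recurs. It can still miss, so check it on your solved designs, and don't read pooled populations as equilibrium probabilities.

If you use a single protocol, keep two runs from different conformers. Run in blocks and stop when both give the same top cluster, with stable populations within about ten percentage points. Repeats can share a trap, so also require back-and-forth ring flips, and raise the top temperature if they're absent. Drop designs that are reproducibly disordered, and extend those where the runs disagree.

Automate the clustering with one recipe, such as backbone dihedral PCA followed by density-based clustering. Tune it to reproduce your earlier calls, freeze it, and inspect only flagged cases.

Finally, give one of the six confirmation slots to a borderline reject to check what the screen is losing. If the group needs equally reliable structures for all forty, use the accelerated protocol throughout, which needs only about a fourfold saving after calibration.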